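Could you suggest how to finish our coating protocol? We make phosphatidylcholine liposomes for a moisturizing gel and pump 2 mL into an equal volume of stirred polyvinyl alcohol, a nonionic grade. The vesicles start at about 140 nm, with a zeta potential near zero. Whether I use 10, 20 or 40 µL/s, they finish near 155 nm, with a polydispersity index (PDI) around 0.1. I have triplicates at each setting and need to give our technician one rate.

Most people would simply pick the most convenient of the three rates, and that is the right choice here.

Agreement among slow rates can mislead when the liposomes and polymer carry opposite charges. The first vesicles into the beaker reverse their charge and probably bind those arriving later, so every slow rate can produce similar clusters. Such a system needs a trial of almost instantaneous addition before rate can be dismissed.

Your polymer is nonionic, however, and your vesicles are nearly neutral. Coating cannot create two oppositely charged populations. The small size gain and low PDI also fit individually coated vesicles, so I would proceed as follows.

1. Specify 40 µL/s, which delivers your 2 mL in 50 seconds.
2. Record the present concentrations, temperature and stirring speed, and keep them fixed.
3. Have your technician measure size and PDI before and after each coating, using your triplicates as the reference.
4. Examine a representative batch by electron microscopy as part of normal characterization.

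You do not need a wider rate screen.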